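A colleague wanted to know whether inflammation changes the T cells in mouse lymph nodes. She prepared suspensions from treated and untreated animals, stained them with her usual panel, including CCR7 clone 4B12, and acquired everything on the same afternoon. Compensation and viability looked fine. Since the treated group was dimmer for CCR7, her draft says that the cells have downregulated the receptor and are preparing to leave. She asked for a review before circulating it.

The draft's conclusion needs another control. Chemokine bound to CCR7, particularly CCL19, reduces 4B12 binding. If inflamed nodes contain more ligand, their cells can look dim with all their receptor still on the surface. They might even be receiving a strong signal to stay. She should repeat the comparison with and without a brief acid wash to remove ligand.

1. Check the method first, since support is narrow and laboratories disagree. Load control cells with CCL19 on ice and confirm that staining falls.
2. Pilot about 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Select the shortest exposure that restores staining while preserving viability, lineage markers and CCR7 on unloaded cells.
3. Keep fresh suspensions cold. Warming allows both ligand release and receptor recycling, which confuses the interpretation.
4. Divide every animal's cells, including untreated controls, into acid and mock aliquots, each with a fluorescence-minus-one control.
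5. Apply the timed acid or mock wash before adding antibodies. Immediately add excess cold buffered medium, then wash twice.
6. Stain everything identically with a viability dye included, in the cold if the signal allows.
7. Within matched subsets, calculate background-subtracted median fluorescence, S. Report both signals and each animal's rough masked fraction, 1 − S(mock)/S(acid). Test whether washing changes the group difference.

What matters most is which group moves. If treated cells rise to match washed controls, she should report reduced staining consistent with receptor occupancy. If the gap closes because controls fall, she should suspect acid damage. If a gap persists, permeabilized staining and mRNA can help identify internalization or reduced synthesis, either of which can accompany masking.

Finally, she should confirm the cause by measuring ligand or removing its source. Any claim about leaving or staying also needs an egress measurement or cell counts in nodes and target tissue.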